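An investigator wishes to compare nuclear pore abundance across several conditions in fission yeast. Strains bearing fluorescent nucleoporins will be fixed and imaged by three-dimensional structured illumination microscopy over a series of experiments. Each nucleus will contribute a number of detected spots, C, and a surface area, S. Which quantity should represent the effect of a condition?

Begin with geometry. At equal density, larger nuclei hold more pores, so take D = C/S.

Next, consider what else moves D. It varies between replicates, and it differs reproducibly with the nucleoporin tagged. As a working model, write:

log D = baseline + condition + marker + experiment.

The marker term assumes no mechanism. Tags might report the same pores differently, or the strains might truly differ.

Subtracting a control's equation leaves the condition effect plus any marker and experiment differences. An arbitrary control therefore mixes all three, however many nuclei are measured. A control with the same nucleoporin and fluorophore, processed alongside, cancels the last two in this model. Hence report, across replicates:

R = D ÷ mean D of that experiment's same-marker control.

Match cell cycle stage and detection settings. The model's constant marker term is an assumption, so repeat key comparisons with another marker and its own control.

Finally, neighbouring pores merge into single spots, costing roughly 10–30% of the count according to simulations. R does not reliably correct this. Merged pores still emit light, so check total nuclear fluorescence per area in unreconstructed images, and do not infer pore loss from R alone.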